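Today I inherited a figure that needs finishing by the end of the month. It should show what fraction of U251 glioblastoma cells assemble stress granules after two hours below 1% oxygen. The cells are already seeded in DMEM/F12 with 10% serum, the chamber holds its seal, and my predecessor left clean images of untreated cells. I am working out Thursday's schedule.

Most people would put these plates straight into the chamber, but I would risk a false negative. DMEM/F12 carries about 0.5 mM sodium pyruvate, which can block hypoxic granule assembly. An hour beforehand, I will rinse all wells, controls included, and feed them pyruvate-free, high-glucose DMEM with glutamine, keeping the serum. After two hours of hypoxia, I will fix at once. Support for the effect is limited, so I will also run the original medium and a 1 mM pyruvate add-back, each at both oxygen levels.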